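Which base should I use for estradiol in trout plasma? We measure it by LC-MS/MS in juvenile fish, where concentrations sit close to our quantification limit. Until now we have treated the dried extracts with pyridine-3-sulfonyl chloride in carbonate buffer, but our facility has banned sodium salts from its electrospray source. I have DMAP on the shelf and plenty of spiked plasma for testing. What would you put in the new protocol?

Use quinuclidine free base in acetonitrile, which should give about as much product as carbonate. With DMAP, expect to lose over half your signal with this reagent, or about a third with dansyl chloride. DMAP does work with the activated aryl fluoride MPDNP-F, so choose the base for each reagent.

Add enough quinuclidine to neutralize all the HCl, try 60 °C for 15 minutes, and adjust until the signal plateaus. The evidence is limited, so check absolute product areas against carbonate reactions containing equal estradiol, desalting both sets identically. Internal standard ratios would hide any loss.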